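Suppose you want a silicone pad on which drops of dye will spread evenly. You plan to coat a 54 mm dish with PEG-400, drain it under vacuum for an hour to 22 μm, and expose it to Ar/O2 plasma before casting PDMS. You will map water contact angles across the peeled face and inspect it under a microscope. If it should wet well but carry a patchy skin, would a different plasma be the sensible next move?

Yes, it would. Before blaming a plasma, we always ask what liquid it had to work on. PEG-400 that has been drained only briefly, and still lies more than about 50 μm deep, gives an incomplete skin, and the silicone comes away water-repellent. With a dish like that, we would attend to the draining first.

But look at our dish. It gets an hour under vacuum and ends up at 22 μm. Whether the benefit comes from support by the dish floor or from losing gas or water remains an open question, and this preparation covers both.

What remains is a known limitation of Ar/O2 skins: they wet well, yet stay patchy even after proper draining. About 200 nm of ethylene plasma polymer gives a more uniform face.

So prepare the PEG just as planned. Run argon at 50 W for ten minutes. Follow with ethylene at 16 sccm and 30 W, for one minute at 0.2 mbar and nine at 0.1 mbar. Finish with fifteen more minutes of argon, and cast once you see a closed, matte surface.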